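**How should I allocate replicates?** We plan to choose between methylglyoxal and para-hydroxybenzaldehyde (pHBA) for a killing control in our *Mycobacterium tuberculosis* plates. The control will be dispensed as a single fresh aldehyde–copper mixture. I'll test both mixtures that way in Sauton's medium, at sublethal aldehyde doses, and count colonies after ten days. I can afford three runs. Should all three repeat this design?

**Best answer.** You're ranking different compounds on one timetable, which can shortchange whichever works best on another. That does happen with this pair. Methylglyoxal sensitizes when added with copper but protects when added earlier, while pHBA sensitizes when given 24 hours ahead and appears protective when simultaneous.

For that to spoil your choice, though, the test would have to differ from the eventual use. Your control is a single mixture, so its aldehyde will always arrive with the copper. What pHBA could achieve with a head start can't change which mixture serves you better.

So spend all three runs on independent repeats of your design. Include the usual untreated and single-agent wells and several copper doses around 30 µM, and pick the mixture that consistently increases killing. Expect that to be methylglyoxal's.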